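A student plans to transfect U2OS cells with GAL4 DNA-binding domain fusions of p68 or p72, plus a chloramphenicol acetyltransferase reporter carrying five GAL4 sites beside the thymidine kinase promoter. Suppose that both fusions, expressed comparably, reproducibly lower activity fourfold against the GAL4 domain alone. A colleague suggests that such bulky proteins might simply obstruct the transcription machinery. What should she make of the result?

The comparison shares the reporter, binding sites and DNA-binding domain, and expression is comparable. It does not match size: each helicase adds roughly 70 kDa to a domain of about 17 kDa. Any obstruction caused by that extra mass would therefore fail to cancel, so the colleague's question is reasonable.

To explain the result, however, bulk alone would have to prevent three quarters of transcription. Steric repression works best when a protein covers the TATA box, start site or an essential activator site. In the usual form of this reporter, the GAL4 sites lie upstream of an intact thymidine kinase promoter, with the Sp1 and CCAAT elements between them and the start site. The control already occupies the same DNA, and the added protein is attached by a tether. Large proteins are routinely recruited to such sites with neutral or activating effects, so size does not generally confer repression. A small contribution is possible, but a fourfold one is unlikely.

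The fusions also differ from the control in their ability to bind cellular cofactors, which they might sequester away from the promoter. That would require them to remove most of a limiting activity. Since p68 and p72 are already abundant nuclear proteins, this is a less likely explanation than an effect of concentrating them at five sites beside the promoter. The same reporter without GAL4 sites would check it directly.

She should read the result as good evidence that p68 and p72 repress transcription when tethered to this promoter, with simple obstruction an unlikely explanation. A similarly sized inert GAL4 fusion would answer the colleague directly, but the working conclusion need not wait for it. The experiment does not identify the mechanism or establish that the native proteins repress endogenous genes.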